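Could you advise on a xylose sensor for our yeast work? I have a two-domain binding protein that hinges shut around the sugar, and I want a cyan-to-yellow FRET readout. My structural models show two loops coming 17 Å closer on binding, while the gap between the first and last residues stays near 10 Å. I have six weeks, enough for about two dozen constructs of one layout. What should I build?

Most people would first insert the fluorescent proteins into those moving loops. However, two large insertions can spoil folding or closure, even where small dyes fit. Start with your termini, which can yield more hits despite barely moving, probably because FRET also responds to fluorophore rotation.

Flank the intact protein with five donors and five acceptors, covering native and circularly permuted forms, in all 25 combinations. Select clones whose two emission peaks change oppositely with xylose. This preference rests on few comparisons, so return to the loops if nothing responds.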